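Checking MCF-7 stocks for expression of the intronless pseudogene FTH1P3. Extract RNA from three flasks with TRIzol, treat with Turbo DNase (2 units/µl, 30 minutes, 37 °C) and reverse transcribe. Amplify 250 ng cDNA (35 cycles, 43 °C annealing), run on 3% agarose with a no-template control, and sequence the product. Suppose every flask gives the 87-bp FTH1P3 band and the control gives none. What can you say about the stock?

Let's start with what else could make that band. With no introns, genomic FTH1P3 gives the same size and sequence as its cDNA, and the no-template control cannot reveal DNA carried in with the RNA. So we need to estimate how much survives.

Roughly, 250 ng of RNA equivalent represents ten thousand cells, or a few tens of thousands of genomic copies. If TRIzol carries over about 1%, we have a few hundred copies in around a nanogram of DNA. Even scaled up to a 10 µg RNA digest, that is only tens of nanograms, while one microlitre of the DNase can digest micrograms in 30 minutes. The enzyme is in large excess, and removing 99.9% leaves less than one copy per PCR. At realistic efficiency, 35 cycles need roughly ten or more copies for a clear band this short. We would therefore need poor digestion or heavy interphase carryover in all three preparations. By comparison, just one transcript per ten cells supplies about a thousand RNA templates.

Next, annealing at 43 °C could let the primers amplify abundant FTH1 mRNA or related pseudogenes. Sequencing handles that, provided we read distinguishing bases between the primers, since the ends simply copy the primers themselves.

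With that sequence confirmed, we can say that the stock most likely expresses FTH1P3 in all three flasks. A no-RT reaction on the same RNA would directly confirm the digestion and should be blank. The endpoint band tells us that the transcript is present, but not its abundance or function.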